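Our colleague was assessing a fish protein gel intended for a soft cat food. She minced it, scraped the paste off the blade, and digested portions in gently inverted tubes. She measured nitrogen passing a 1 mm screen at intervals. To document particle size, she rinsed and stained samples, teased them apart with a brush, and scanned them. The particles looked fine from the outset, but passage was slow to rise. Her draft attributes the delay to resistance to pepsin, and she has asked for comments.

The scans cannot support that conclusion yet, because rinsing and brushing remove any clumps the screen may have encountered. A mince that clings to the blade may also cling to itself during gentle inversion. Passage could then rise late simply because the clumps loosen.

She should repeat the run with an extra tube per time point, pour it gently into a dish, and photograph it straight away in its digestion fluid. Particles that slide together on tilting should be outlined as a single object, without watershed splitting. The useful figure is the fraction of total area in objects whose equivalent diameter, 2√(area/π), exceeds 1 mm. Her brushed preparation can follow on the same material.

Large intact objects that disperse into fragments below 1 mm would point to clumping. Free amino groups and digest pH would help her judge separately whether proteolysis is slow. Screen rinsing should be minimal and identical, since it may wash clumps apart. The clumping explanation rests on limited observations in whey, so she should pilot the comparison with her fish gel.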